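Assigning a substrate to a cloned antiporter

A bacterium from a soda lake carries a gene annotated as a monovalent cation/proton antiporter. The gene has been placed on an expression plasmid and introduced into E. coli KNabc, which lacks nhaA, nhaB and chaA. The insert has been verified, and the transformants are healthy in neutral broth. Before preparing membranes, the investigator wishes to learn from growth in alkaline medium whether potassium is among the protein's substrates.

Leave KCl out of the medium and hold the pH at 8.0. The conventional supplement of 87 mM KCl improves the host's own alkali tolerance, so that negative controls grow and rescue becomes a matter of degree. Raising the pH to 8.5 suppresses them, but can also suppress cells with a working antiporter. The broth ingredients alone provide sufficient potassium for rescue.

1. For one litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM). Titrate with Tris base to a final pH of 8.0, and prepare a second batch at pH 7.0. Neither receives KCl, NaCl, KOH or NaOH.
2. Alongside the candidate, run the empty vector, a known K⁺/H⁺ antiporter and an antiporter specific for Na⁺(Li⁺). The last reveals whether stray sodium could account for rescue.
3. Grow each strain in the pH 7.0 broth to an OD600 of 1.0, and inoculate both media at 1%.
4. Measure OD600 after 24 hours at 37 °C. Rescued cells may have a long lag, which makes a reading the next morning unreliable.
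5. Score the candidate only if every strain grows at pH 7.0 and, at pH 8.0, the positive control grows while both negatives fail. Otherwise, try small steps from pH 7.5 to 8.5 and adopt the mildest that separates the controls, since trace cations vary between batches.

These conditions rest on limited experience with halophile proteins that also carry Na⁺ and Li⁺. A protein with low potassium affinity might be missed, so retest negatives with 87 mM KCl, looking for better growth than the vector. Tolerance of roughly 0.9 M KCl at pH 7.0 can support an assignment, although the useful concentration range is narrow. Confirm positives in everted vesicles by acridine orange dequenching with sodium-free KCl.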